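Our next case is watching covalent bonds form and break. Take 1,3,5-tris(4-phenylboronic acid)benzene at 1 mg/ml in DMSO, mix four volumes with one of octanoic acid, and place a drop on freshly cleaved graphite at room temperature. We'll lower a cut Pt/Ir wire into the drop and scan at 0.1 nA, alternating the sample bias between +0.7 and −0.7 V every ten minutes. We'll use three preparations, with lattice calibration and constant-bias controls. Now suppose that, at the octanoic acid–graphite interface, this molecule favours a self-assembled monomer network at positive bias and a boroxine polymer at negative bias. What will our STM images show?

If this fails, I would trace it to the mixing step. Four volumes of stock to one of acid gives 80% DMSO, and the liquids mix, so you won't have the octanoic acid–graphite interface that your premise describes. Calibration on dry graphite would look fine, and the constant-bias controls would share the same wrong solvent.

A trace of DMSO might be tolerable, but this much creates two problems. First, a bare wire in such a polar, hygroscopic liquid passes electrochemical current over its whole immersed surface. At ±0.7 V, I would roughly expect nanoamperes or more, swamping your 0.1 nA setpoint and defeating the feedback. Second, DMSO dissolves the monomer well and competes for its hydrogen bonds, discouraging adsorption and assembly. It evaporates too slowly for waiting to help.

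You will most likely see false engagement, streaks or featureless noise, with transients at each reversal and no reproducible switching between molecular lattices. Dilute the stock into octanoic acid to roughly one or a few percent DMSO, and check that the current with the tip immersed but retracted is far below 0.1 nA at both polarities. You can then look for the monomer network at +0.7 V and the boroxine honeycomb at −0.7 V.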